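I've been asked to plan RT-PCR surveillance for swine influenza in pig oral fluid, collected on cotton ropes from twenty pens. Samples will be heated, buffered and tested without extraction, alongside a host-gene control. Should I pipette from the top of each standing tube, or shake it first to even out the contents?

Nothing gets purified here, so the enzymes meet whatever I pick up, and bystander substances can silence a real signal. Impure blood-culture DNA can wreck a nanopore sequencing run, probably through contaminant carryover.

My bystanders would be feed and mouth debris. Shaking might make infected pens look clear. That's only a suspicion, borrowed from human saliva, where resuspension can raise SARS-CoV-2 Ct values, and even there labs disagree.

I'll start with the top, after at least five minutes' settling. To check, I'll spike negative fluids from separate pens with inactivated virus before heating, and compare shaken with settled. Settled human samples can lose viral signal while RNase P amplifies, so I won't trust my host control alone. Suspect negatives get extracted.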